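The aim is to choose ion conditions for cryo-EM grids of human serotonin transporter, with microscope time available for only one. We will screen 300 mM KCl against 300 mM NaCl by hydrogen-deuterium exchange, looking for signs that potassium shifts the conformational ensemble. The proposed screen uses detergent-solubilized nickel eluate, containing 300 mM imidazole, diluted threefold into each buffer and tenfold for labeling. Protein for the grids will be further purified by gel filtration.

The screen would equilibrate the protein with 100 mM imidazole and label it with 10 mM, whereas the grid sample would contain essentially none. Transporter samples containing imidazole show additional exchange in several regions in K+, likely from imidazole itself, but no appreciable addition in Na+. Matched dilution could therefore lead us to choose KCl for a signal that the grid sample lacks.

We will amend the screen as follows.

1. We will dialyze portions of one eluate into the two buffers before labeling, holding detergent conditions constant. A control in NaCl alone cannot substitute for this.
2. We will label triplicates at three times and calculate uptake in KCl minus uptake in NaCl for each peptide.
3. We will retain differences that exceed replicate error, wherever they lie. Extracellular loop 3 and intracellular transmembrane segment 12 are susceptible to the bias but also respond to K+ itself.

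We will commit the microscope time to KCl only if the evidence for a shifted ensemble holds in dialyzed protein.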